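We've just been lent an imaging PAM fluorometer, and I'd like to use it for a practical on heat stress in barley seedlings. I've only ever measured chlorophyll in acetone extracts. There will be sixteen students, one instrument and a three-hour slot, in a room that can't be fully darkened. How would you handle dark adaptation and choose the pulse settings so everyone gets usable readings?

I would measure Fv/Fm on detached leaves, dark adapted for 20 to 30 minutes on damp paper in foil-wrapped dishes. Cover the instrument with blackout cloth and unwrap each dish underneath it.

Fix the settings during a rehearsal:

- Use weak measuring light at about 1 Hz, with actinic light off. Lower the intensity if the baseline creeps upwards.
- Adjust the gain so baseline fluorescence is roughly 10 to 15 percent of full scale, leaving room for the peak.
- Start with a saturating pulse of about 0.8 seconds near maximum intensity. Healthy controls should read around 0.78 to 0.83. If they are low, check for light leaks, a clipped signal or a weak pulse.

Run four groups of four, staggered by 15 minutes, which allows two rounds. Each group can image control and heated leaves together, lying flat at the same height. Try 15 minutes at 25, 40 and 45°C in sealed bags in water baths, adjusting after the rehearsal to get one intermediate and one severe response.

Focus on a spare leaf, because a sample accidentally flashed or exposed needs dark adapting again. Keep your rehearsal images as backup data.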